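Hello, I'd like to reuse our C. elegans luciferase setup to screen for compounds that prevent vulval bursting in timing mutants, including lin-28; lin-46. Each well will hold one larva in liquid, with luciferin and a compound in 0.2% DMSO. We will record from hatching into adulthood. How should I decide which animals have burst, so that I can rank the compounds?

A screen for one injury needs an endpoint specific to that injury. If something else triggers the same readout, compounds get ranked on a mixture of the two.

Bursting does raise luminescence, so a brightness threshold will be tempting. But it could inflate your bursting rate, and credit a compound with protecting the vulva when it acts on another tissue.

In your double mutant, a steep rise replacing a molting dip can mark failed shedding of the pharyngeal cuticle. Why the signal rises is unknown. Keep those traces apart from rises following a completed final dip, which are better candidates for bursting. In a pilot, and again for hits, recover animals from the wells after the event, including normal-trace controls. Agar cultures can miss the defect. Examine both head and vulva by DIC, counting vulval extrusion as bursting, and cuticle attached through the mouth plug as a separate outcome.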